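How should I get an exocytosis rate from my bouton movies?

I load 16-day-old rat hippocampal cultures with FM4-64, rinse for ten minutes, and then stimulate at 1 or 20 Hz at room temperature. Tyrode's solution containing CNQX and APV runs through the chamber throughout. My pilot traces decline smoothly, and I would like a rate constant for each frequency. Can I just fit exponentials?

Record again with about 1 mM Advasep-7 or Captisol flowing throughout stimulation. These β-cyclodextrins scavenge FM4-64, which otherwise clings to membranes and can be taken back inside after fusion. Perfusion removes only dissolved dye, so even a smooth trace can mislead you. Shedding half the dye per fusion would give about half the real rate.

1. Wash with scavenger after loading, and keep it in the Tyrode's with your blockers during the baseline and every train. A wash alone cannot capture dye exposed later.
2. Image a few minutes of baseline, and discard runs fading by more than about 1.5% per minute. Applying that limit to individual boutons preferentially removes dim ones.
3. Deliver your test train, and end with 100 seconds at 20 Hz. Subtract what remains and normalize to baseline.
4. Compute k = −(dF/dt)/F, taking F at the start of each window. Use windows of about 20 seconds at 20 Hz and 90 seconds at 1 Hz. Fit one exponential only if k is steady.
5. Run FM4-64 with and without scavenger, plus FM2-10 with scavenger. FM2-10 dissociates about thirty times faster, so if it still destains sooner, clearance needs improving. Results differ among labs, which makes this check essential on your rig.
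6. Measure the drop between the rests flanking a brief train. Fractional loss per second of stimulation should roughly match that early in a long train.

At 20 Hz, expect a nearly exponential decay with a time constant around 30 seconds. This mostly reflects reserve vesicle recruitment, because the readily releasable pool empties within seconds. At 1 Hz, report k by window, since it falls roughly three- to fourfold over 25 minutes as quickly mobilized vesicles destain first. Don't pool the new rates with your pilot values.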